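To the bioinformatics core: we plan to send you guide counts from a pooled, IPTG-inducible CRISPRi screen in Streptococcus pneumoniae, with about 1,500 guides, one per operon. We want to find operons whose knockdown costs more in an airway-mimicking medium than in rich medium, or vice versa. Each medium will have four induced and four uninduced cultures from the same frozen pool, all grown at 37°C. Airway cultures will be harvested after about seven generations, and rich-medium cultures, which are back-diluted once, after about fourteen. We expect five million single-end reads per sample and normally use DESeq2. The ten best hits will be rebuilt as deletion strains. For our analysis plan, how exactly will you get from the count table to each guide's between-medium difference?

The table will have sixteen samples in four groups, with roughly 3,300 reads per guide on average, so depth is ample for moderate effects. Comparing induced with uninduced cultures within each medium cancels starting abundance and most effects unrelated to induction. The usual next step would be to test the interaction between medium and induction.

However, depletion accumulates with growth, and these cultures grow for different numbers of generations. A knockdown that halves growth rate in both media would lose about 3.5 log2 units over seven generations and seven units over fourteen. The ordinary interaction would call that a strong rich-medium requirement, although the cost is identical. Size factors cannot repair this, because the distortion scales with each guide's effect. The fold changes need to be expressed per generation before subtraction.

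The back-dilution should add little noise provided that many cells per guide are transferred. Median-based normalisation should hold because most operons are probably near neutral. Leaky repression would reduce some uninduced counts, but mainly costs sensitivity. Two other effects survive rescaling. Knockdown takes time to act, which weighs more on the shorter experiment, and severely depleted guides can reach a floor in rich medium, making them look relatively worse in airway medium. Could those effects reach the top ten? A guide that levels off at minus six in both media would score minus 0.86 per generation in airway medium and minus 0.43 in rich. That is a large, reproducible difference with no medium-specific biology behind it. Delay pushes the other way, and nothing guarantees cancellation. Per-generation scaling is thus only a first approximation, and I cannot tell how far the library departs from it until the two screens are plotted together.

We will estimate the induction log2 fold changes in DESeq2 and put them on a per-generation scale. For every guide we will take the airway-minus-rich difference and the mean of the two, then fit a robust LOESS curve of difference against mean. The reported difference will be the residual from that curve, so each operon is judged against others with similar overall cost. Negative residuals indicate greater airway cost. We will bootstrap whole cultures through the procedure for intervals, and rank large residuals whose intervals exclude zero.

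Guides with almost no induced reads in either screen will be left unranked. I am fairly confident in the leading hits, though the scores are relative and assume that most operons are indifferent to the medium.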